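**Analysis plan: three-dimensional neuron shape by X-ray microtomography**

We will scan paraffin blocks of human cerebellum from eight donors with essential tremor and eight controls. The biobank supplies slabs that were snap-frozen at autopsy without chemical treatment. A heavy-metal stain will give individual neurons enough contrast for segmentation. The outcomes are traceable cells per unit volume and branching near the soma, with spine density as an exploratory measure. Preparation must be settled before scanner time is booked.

All blocks will undergo Golgi-Cox impregnation at ice-water temperature. Conventional warm incubation speeds diffusion, but it also lets thawed tissue autolyse, potentially costing about three quarters of the visible neurons. No reconstruction can recover those cells.

Minimally thawed slabs will be trimmed to 3 mm and placed immediately in cold 1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate. Sealed vessels will remain in a replenished, darkened ice bath, with chilled solution exchanged on days 1, 8, 15, 22 and 28. Paraffin processing will begin on day 30. We will avoid silver nitrate variants, which tend to label vessels in the cold.

Before scanning, 100 µm sections of spare tissue will be inspected optically. Spines and Sholl intersections will determine completeness, since soma counts plateau sooner. Because the procedure has little replication behind it, we will also check a warmer piece from the same donor, region and depth.

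Segmentation will exclude vessels. Distal dendrites may remain unfilled, so their endpoints will not be treated as true tips. Spines will be reported only if the scanner demonstrably resolves them.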